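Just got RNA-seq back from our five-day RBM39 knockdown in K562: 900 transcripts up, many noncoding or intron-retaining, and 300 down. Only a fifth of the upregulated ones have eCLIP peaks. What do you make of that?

It looks like the expected result of losing an essential splicing factor for five days: widespread missplicing plus secondary effects. RBM39 loss causes intron retention and exon skipping, so I wouldn't read these as 900 RNAs that it normally represses or degrades.

Most likely, much of the increase is unspliced RNA, which can inflate gene counts without any more mature transcript. Next, RNA surveillance may be weakened, either swamped by faulty transcripts or because a decay factor is itself misspliced, which would explain the noncoding RNAs. Stress, slower growth and shifts in K562 differentiation probably contribute too.

The eCLIP overlap means little until you compare it with unchanged genes matched for expression and length. If a fifth of those also have peaks, there is no enrichment. However, eCLIP misses scarce RNAs, so lacking a peak doesn't prove an effect is indirect. Binding near the affected 3′ splice sites would be more persuasive.

I'd start by counting exons and introns separately and running rMATS or IRFinder. Retention of particular introns points to splicing. A broad rise in PROMPTs and enhancer RNAs points to the nuclear exosome, though poly(A) selection will miss many, while increases in GAS5 and poison-exon isoforms point to NMD. If either pathway looks affected, inspect the splicing of its factors and blot for them, starting with MTR4, ZFC3H1 and ZCCHC8, or UPF1. Check the 300 downregulated genes for frameshifting exon skips too, since direct targets may well be there.

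The best next experiment is acute depletion. Indisulam degrades RBM39 through DCAF15, so try 1 to 5 µM against DMSO for 4, 8 and 24 hours in triplicate, confirm loss by blot, and sequence rRNA-depleted RNA with spike-ins added per cell. It also removes RBM23, so prioritize early changes shared with your knockdown, or use a degron for cleaner specificity. If you want to claim altered stability, add 4sU labeling, because abundance can't separate synthesis from decay.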